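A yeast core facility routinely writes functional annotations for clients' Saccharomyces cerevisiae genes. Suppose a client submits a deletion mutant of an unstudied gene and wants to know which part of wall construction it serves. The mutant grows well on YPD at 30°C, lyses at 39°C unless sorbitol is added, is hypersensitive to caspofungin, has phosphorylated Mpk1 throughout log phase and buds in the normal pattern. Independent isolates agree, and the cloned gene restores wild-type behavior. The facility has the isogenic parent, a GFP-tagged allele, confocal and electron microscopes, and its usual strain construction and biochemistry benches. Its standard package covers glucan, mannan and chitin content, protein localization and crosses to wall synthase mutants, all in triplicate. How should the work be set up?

The client assumes that this gene builds the wall, but do the observations show that? A cell bursts when its internal pressure exceeds what the wall can hold, and sorbitol would rescue it whether the wall was too weak or the pressure too high. Either could keep Mpk1 active and make continued glucan synthesis critical. Complementation ties the phenotype to the gene without separating these causes, and altered wall composition could simply be compensation.

Excess pressure is only a possibility, but it is testable, since glycerol is yeast's main adjustable osmolyte. The facility should first compare mutant and parent at 30°C for intracellular glycerol and rate of Zymolyase lysis, with no-enzyme controls. It should also delete both GPD1 and GPD2 in the mutant, because either can supply glycerol. High glycerol, slow digestion and relief of lysis would together support a role in glycerol homeostasis. Normal glycerol, fast digestion and no rescue would justify the standard package. Meanwhile, the annotation should say only that deletion causes constitutive wall stress.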